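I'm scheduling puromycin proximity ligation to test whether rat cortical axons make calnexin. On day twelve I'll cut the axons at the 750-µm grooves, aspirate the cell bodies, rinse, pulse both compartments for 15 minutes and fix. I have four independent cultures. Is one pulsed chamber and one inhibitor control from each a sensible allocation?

Labelling both sides and reading one raises the question of imported signal, since a mobile tag can make its destination look like its source. In intact neurons, somatic puromycin can produce axonal puncta across those grooves within 15 minutes. That requires cell bodies to be connected during labelling, however, and yours will be gone before the puromycin arrives. Whatever they exported earlier carries no tag.

Your eight chambers are a sensible allocation, with no crossover group needed. Pretreat the controls with inhibitor, pulse both compartments as planned, and fix immediately. Count puncta per tubulin-positive area at matched distances, treating each culture as one replicate. Signal above background will support synthesis in the isolated axons.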